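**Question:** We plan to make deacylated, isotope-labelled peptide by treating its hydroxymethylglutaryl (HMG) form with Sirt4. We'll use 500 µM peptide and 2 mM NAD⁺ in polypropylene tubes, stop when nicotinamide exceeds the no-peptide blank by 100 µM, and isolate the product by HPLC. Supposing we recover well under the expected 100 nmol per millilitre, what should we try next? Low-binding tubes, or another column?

**Best answer:** Start with your expected yield. It converts everything released into one product, and such totals run high whenever a second process feeds them. Surface chemists meet this when attaching thiols to thin chitosan films on gold. At high reagent concentrations, much of the sulfur they count is bound to the metal, so total sulfur exaggerates attachment to the film.

Your total is nicotinamide, and its second source is NAD⁺ hydrolysis. You could be trying to recover peptide that was never made.

Although HMG peptide is a good substrate, it also stimulates Sirt4 to hydrolyse NAD⁺ without deacylation. Your blank lacks that trigger. Acetyl peptide gives about one product per nicotinamide, but HMG peptide gives roughly 0.4, on limited evidence, so provisionally expect 40 nmol per millilitre before purification.

Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid, and quantify both peptide forms by HPLC against standards. Check that substrate lost matches product formed. Then calculate recovery from that product concentration, and use measured conversion to decide when to stop future batches.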